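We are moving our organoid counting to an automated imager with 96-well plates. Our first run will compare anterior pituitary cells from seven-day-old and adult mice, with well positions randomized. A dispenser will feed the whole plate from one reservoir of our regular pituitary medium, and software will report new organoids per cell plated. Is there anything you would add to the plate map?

Add a second reservoir. Regular adult medium contains supplements that together restrain pup cells, so even perfect imaging would understate the age gap. Fill the new reservoir with your supplemented base plus only RSPO1, EGF, p38 inhibitor and cholera toxin at normal strength. Give every preparation wells in both media, and read the age effect chiefly from the four-factor wells. Neonatal counts should rise sharply there while adult counts barely move. This recipe has not been widely tested, so confirm both responses on your first plates, since adult losses would inflate the gap.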